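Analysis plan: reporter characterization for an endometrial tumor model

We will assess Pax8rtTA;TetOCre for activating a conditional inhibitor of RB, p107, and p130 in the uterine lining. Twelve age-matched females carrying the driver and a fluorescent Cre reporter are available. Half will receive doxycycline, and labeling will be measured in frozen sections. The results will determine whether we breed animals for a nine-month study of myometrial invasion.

The customary analysis compares dosed and undosed animals across Pax8-expressing organs, but it misses Cre activity that the promoter does not predict. In this line, thymic epithelium recombines without drug even while the oviduct remains negative. Blocking the RB family there can enlarge the thymus enough to kill within roughly two months, long before our endpoint.

Tissues will therefore be selected by potential harm from the allele as well as by expected expression. Both arms will supply thymus, uterus, oviduct, ovary, and kidney, and each organ will be reported separately.

The deciding measure will come from undosed thymus: reporter-positive, EpCAM-positive cells divided by all EpCAM-positive cells. Whole-organ fluorescence will not be used, because thymocytes overwhelm the epithelial contribution. This count also checks a sparsely documented leak in our own stock.

Thymic labeling will trigger a pilot of the inhibitor genotype, on and off doxycycline, regardless of thymus size in the reporters. We will compare breathing, thymus weight, and histology with Cre-negative littermates through nine months. Overgrowth will require another driver or a shorter study.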